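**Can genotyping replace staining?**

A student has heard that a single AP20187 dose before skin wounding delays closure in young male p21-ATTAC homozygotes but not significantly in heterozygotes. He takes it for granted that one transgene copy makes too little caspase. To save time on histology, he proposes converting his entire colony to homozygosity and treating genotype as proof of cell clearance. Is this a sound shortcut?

Genotype cannot establish clearance. Insufficient caspase is one possibility, but similarly responding genotypes can also differ in significance by chance in small groups. Results vary between laboratories too, so he should measure before rebreeding. He should give 2 mg/kg or vehicle intraperitoneally 3 hours before wounding, follow closure on days 1–3, and count dermal p21-positive cells in a separate, full-sized cohort 24 hours after dosing. Heterozygotes that deplete clearly, matching any homozygotes tested, should stay. If they deplete poorly, he should try homozygotes and convert the colony if those deplete clearly more.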